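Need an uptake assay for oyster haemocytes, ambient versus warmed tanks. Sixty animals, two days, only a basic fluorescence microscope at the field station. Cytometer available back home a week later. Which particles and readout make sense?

I'd use 2 µm yellow-green carboxylate polystyrene beads, run the uptake on fresh haemolymph at the station, and fix the cells for cytometry at home. Oyster haemocytes take these beads without opsonisation, and the fluorescence easily survives a week in the fridge.

1. Do thirty animals a day in small batches, balancing treatments and tanks across batches.
2. Draw 0.5 to 1 mL from the adductor muscle with a 23G needle and keep it on ice to limit clumping. Check a drop for gametes and debris, then count.
3. Put about 200,000 cells in a low-binding tube and add beads at roughly 30 per cell, equalising volumes with filtered seawater. Avoid anticoagulant here, as chelators inhibit uptake.
4. Incubate for 60 minutes in the dark. One common temperature tests for a lasting effect of warming, while each animal's tank temperature tests performance under those conditions. Split samples and do both if you can.
5. Include controls on ice or with cytochalasin for several animals per treatment to estimate surface binding.
6. Add an equal volume of 4% formaldehyde in filtered seawater, then keep the tubes dark at 4°C without freezing.
7. At home, resuspend, filter through 70 µm mesh and collect 10,000 haemocytes, gating out free beads. Report the percentage with three or more beads, which reduces the contribution of casual sticking, and beads per positive cell.

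Try the whole procedure, including storage, on a few oysters before you leave, because clumping and cell loss are the main risks. At the station, also settle a drop from each animal on a slide, feed it beads, then rinse and fix it. Counting 200 cells per coded slide is your fallback.

Fluorescent zymosan is better if you care about microbial recognition, though quenching outside particles with trypan blue means scoring live on site. Whichever you use, include tank in the analysis, since that is the unit you warmed.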